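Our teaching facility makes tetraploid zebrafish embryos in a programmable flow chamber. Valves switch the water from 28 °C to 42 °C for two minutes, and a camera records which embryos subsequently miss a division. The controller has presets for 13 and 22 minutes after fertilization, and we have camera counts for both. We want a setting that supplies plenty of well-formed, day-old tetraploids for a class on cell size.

Program a start at 18 minutes, and judge it by next-day morphology. The reason follows from how a usable embryo arises.

First, heat must block centrosome duplication while DNA replication continues. Call the fraction stalling cleanly S(t), for start time t. Second, the embryo must tolerate that heat. Call the normal fraction among clean stalls H(t). Then yield per treated embryo is S(t) × H(t).

The camera measures only S. Both presets produce stalls, yet most stalled embryos develop badly. H depends on the stage heated and peaks in a roughly two-minute gap between pronuclear fusion and first prophase. The presets lie on either side, so interpolating between them cannot reveal the peak.

To locate it in your chamber, fix unheated, synchronized embryos every two minutes from 10 to 30 minutes, and stain DNA, α-tubulin and γ-tubulin. Shock siblings at two-minute steps around the end of fusion, including both presets. Compare S × H across several clutches, since better tolerance does not guarantee better yield. Confirm 100 chromosomes in spreads. Skip swim bladder scoring, because tetraploids die by about five days regardless.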